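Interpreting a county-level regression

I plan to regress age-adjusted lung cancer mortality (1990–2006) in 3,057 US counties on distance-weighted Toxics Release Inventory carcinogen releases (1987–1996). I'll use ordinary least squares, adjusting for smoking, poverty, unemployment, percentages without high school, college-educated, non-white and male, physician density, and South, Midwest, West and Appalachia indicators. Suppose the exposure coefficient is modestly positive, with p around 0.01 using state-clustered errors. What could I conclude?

Let's start with what the coefficient compares. Among counties alike on our covariates, those with more nearby reported carcinogen releases have somewhat higher lung cancer mortality. We might worry that neighbouring counties aren't independent, but clustering by state already allows for much of that. Correlation across state borders remains, although the standard error would have to grow by roughly another 30% to take p from 0.01 to 0.05. We have no particular reason to discard the association on that ground.

Next we ask what else travels with industry. Smoking matters most, because it raises an individual's risk roughly fifteen- to twentyfold, and these deaths reflect habits over earlier decades that a county smoking estimate captures imperfectly. If industrial counties historically had just two percentage points more smokers than our variable implies, their mortality could be roughly 5% higher. That could account for a modest coefficient. Workplace asbestos and general combustion pollution could contribute in the same direction, and clustering does nothing about such confounding.

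Now we draw the timeline. Releases run from 1987 to 1996 and deaths from 1990 to 2006, while lung cancer usually takes decades to develop. Many of these cancers began before the measured releases. Since industrial locations persist, our exposure may be a reasonable marker of older emissions, but it is equally a marker of an area's occupational history.

We can conclude that higher distance-weighted releases are modestly associated with higher county lung cancer mortality after adjustment for the listed factors. That is compatible with a pollution effect, but it doesn't establish one, give an individual's risk or count deaths caused by releases. We should report the mortality difference and its confidence interval across an interquartile range of exposure, then see whether it persists for later deaths and with adjustment for historical smoking and manufacturing employment.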